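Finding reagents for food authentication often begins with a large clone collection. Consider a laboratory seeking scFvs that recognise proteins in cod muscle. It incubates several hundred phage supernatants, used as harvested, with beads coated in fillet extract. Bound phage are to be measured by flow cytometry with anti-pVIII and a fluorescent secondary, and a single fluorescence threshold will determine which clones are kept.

A hurried hit list may mistake heavy phage producers for binders, because nonspecifically retained particles survive an initial wash and are stained. Instead, introduce anti-pVIII at 1 µg/mL into the intact bead and phage suspension, shake for one hour, and wash only afterwards. Unbound phage probably sequester excess antibody, making background less dependent on titre while leaving binders detectable. Since the evidence is narrow, first compare both wash orders using dilutions of phage without scFv, preferably beside a known binder, and select the order with the most stable background.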